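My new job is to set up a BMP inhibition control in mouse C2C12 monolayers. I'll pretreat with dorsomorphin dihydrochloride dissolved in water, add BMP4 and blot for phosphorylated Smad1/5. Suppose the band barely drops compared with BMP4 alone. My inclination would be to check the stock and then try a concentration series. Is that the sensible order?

A weak response to this salt would send me elsewhere first if I were treating intact zebrafish embryos at 10 μM from late blastula. I would repeat that dose with their chorions removed before increasing it. But these are cultured mouse cells, sitting directly in the medium with no chorion to take off, so ordinary troubleshooting applies. I'll recheck the dilution arithmetic, thaw a fresh aliquot and run the concentration series against a fixed amount of BMP4, with unstimulated and vehicle wells alongside.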